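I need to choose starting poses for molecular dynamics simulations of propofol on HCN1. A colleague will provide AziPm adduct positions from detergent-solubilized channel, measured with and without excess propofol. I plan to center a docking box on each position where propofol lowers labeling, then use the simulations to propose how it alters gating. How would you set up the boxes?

Propofol does not clearly lower AziPm labeling on S6 in detergent-solubilized HCN1, although a probable propofol site lies beside that adduct. Your boxes could therefore omit a pore pocket before any simulation begins. Request all reproducible adducts, prioritize the protected ones, and carry the rest as unresolved. Because the S6 label might only reflect probe sticking, do not use it as a contact restraint. Add boxes wherever independent structural or functional evidence supports a pocket near an unresolved adduct, including S6, and extend them to cover two helical turns either way.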